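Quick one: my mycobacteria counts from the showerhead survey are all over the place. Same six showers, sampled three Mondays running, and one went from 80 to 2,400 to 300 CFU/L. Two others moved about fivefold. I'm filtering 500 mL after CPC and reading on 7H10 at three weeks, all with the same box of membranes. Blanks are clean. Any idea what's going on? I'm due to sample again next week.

This is most likely real variation. Showerhead biofilm sheds in clumps, so fivefold swings are ordinary and thirtyfold is believable. Three things could be adding to it, likeliest first:

1. Shower use and collection may differ. First-draw water after a weekend away can carry far more than water collected after someone's morning shower. Fix the idle time (say 8 to 16 hours), mixer setting and flow, and record last use, temperature and chlorine.
2. CPC exposure may vary. It kills some mycobacteria too, and bottles waiting for the manifold get longer. Stagger the additions, keep the dose and time constant (commonly 0.005% for 30 minutes), and rinse each membrane.
3. Your high counts are rough. At 2,400 CFU/L you have 1,200 colonies on one membrane, so also filter 50 mL and aim for 20 to 80.

Next week, collect the first 1.5 litres from each shower, shake well, and process two portions independently. If the pairs agree within about twofold, the swings are coming from the showers or collection. If they don't, work on mixing and CPC timing. Acid-fast stain each colony type too, especially on the 2,400 plate if you still have it, since stagnant water can carry enough other CPC survivors to fake a spike. If you find them, correct each count by its own acid-fast fraction and add heterotrophic plate counts to flag samples at risk.

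If the scatter persists, add a few more rounds and report each shower's geometric mean and range.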